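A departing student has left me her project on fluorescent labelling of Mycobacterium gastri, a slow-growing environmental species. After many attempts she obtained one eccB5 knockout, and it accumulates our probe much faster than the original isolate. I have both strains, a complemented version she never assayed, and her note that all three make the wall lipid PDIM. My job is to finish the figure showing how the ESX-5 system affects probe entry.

Getting just one clone after many attempts makes me wonder what let it live. In related slow growers, core ESX-5 genes are essential unless the outer membrane is permeable. She may have picked out a cell that was already leaky, which would also explain the bright labelling. Her lipid note cannot settle this, because a membrane can leak with its PDIM intact. Evidence for that is sparse and comes from another species, so I should test these stocks directly.

Ampicillin suits the purpose because its targets lie in the periplasm, and clavulanic acid will protect it from beta-lactamase. The M. marinum recipe uses 200 µg ampicillin and 25 µg clavulanic acid per disc. First I must establish that this dose distinguishes our isolate from a leaky control, such as a PDIM-deficient derivative.

Then I will run her actual parent stock, the knockout and the complemented strain side by side, with three or more replicates. Cultures at OD600 1.0 get diluted tenfold in 0.5% agar held at 37°C, and 10 ml goes over each 7H10 plate. I add the disc, wait for an unbroken lawn and convert each zone to an area using π × (diameter/2)². There is no accepted threshold, so I will weigh differences against the replicate spread and the control.

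What I most need to know is whether sensitivity persists when the gene is returned. Enlarged zones in both derivatives would point to the background, once a blot for secreted PE_PGRS proteins has ruled out failed complementation. The figure could then claim only the labelling change that complementation undoes, in an explicitly leaky strain.

An enlarged zone confined to the knockout would be unexpected and would implicate the gene. Parental zones throughout would pass the stocks, without excluding other mutations, and send me to verify the knockout. For marginal differences I will add ethidium bromide uptake, since growth rate and peptidoglycan also influence ampicillin sensitivity.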